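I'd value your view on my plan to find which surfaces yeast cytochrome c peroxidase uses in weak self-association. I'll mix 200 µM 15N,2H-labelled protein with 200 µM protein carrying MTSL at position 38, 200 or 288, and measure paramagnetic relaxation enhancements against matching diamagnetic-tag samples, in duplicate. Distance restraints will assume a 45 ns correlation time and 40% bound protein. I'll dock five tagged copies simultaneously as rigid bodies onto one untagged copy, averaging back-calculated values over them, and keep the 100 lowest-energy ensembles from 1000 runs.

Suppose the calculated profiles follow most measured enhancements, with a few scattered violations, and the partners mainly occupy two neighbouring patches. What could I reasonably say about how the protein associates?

These enhancements scale with the inverse sixth power of distance, so close encounters dominate, and the docked copies represent an average over rapidly exchanging orientations. Might five be too few? If so, I'd expect whole stretches of measured enhancement to go unexplained. You have only scattered violations across three label positions, so extra copies would mostly add fitting freedom and are unlikely to move the main patches.

I'd say the protein self-associates transiently through preferred surfaces, with the contacts your labels detect concentrated on two neighbouring patches, consistent with several interconverting orientations. Present the ensembles as a contact map, state the assumed correlation time and bound fraction, and name the residues in each patch.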